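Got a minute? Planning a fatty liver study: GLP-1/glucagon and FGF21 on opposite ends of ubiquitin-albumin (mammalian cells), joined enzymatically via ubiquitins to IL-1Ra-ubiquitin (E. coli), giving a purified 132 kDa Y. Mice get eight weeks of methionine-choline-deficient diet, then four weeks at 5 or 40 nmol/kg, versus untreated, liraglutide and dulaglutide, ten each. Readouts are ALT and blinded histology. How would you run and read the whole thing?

Serum ALT reflects leakage from injured hepatocytes, while histology shows fat, inflammation and scarring. Neither identifies which arm acted. With inactive IL-1Ra, the GLP-1/glucagon and FGF21 arms could still improve both, so beating liraglutide or dulaglutide would not demonstrate an IL-1Ra contribution.

Food intake also matters. This diet causes severe weight loss without insulin resistance, and the drugs may deepen that loss, changing liver fat or forcing withdrawals. The active comparators partly cover this, but pair-feeding tests it directly. Endotoxin from the E. coli component could mask benefit, although routine removal and testing should make that minor.

Confirm each arm's activity, randomise at week eight by weight and ALT, and continue the diet throughout treatment, since stopping it reverses injury. Inject controls with vehicle, and add diet-sufficient, pair-fed and week-eight baseline groups. Choose the dosing interval from mouse pharmacokinetics, check late exposure, and set weight-loss endpoints beforehand. Score steatosis, inflammation and Sirius red fibrosis separately.

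Dose-related improvement in ALT and histology beyond pair-fed controls would support liver protection by the whole molecule, with fat and inflammation likelier to respond than fibrosis. Crediting IL-1Ra requires a matched construct lacking that activity, and metabolic claims require an obese model.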